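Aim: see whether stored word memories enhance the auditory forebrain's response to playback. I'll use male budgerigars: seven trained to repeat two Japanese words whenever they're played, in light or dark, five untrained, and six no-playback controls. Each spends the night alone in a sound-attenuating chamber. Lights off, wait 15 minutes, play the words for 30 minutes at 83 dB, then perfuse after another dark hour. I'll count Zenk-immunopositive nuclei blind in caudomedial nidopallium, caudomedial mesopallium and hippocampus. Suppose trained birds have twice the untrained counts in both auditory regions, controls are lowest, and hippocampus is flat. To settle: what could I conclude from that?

Zenk playback mapping was developed largely in songbirds such as zebra finches and canaries. Reading it as a response to the stimulus relies on the bird listening silently, and darkness usually achieves that because these birds seldom sing with the lights off. The trained budgerigars lack that property, since they repeat the words whenever they are played, in light or dark. They will probably answer through much of the 30 minutes, while untrained birds stay comparatively quiet.

The groups therefore differ in vocal production and self-generated sound as well as memory. To explain the result, that difference would have to double the counts. This is credible, because replying to each presentation could roughly double the number of words heard, adding loud, variable sounds to a repetitive stimulus to which the response otherwise habituates. Counts need not scale with sound exposure, and auditory responses can be partly suppressed during vocalisation, but both regions can be activated by a bird's own voice. Perfusion 90 minutes after onset captures protein induced by either source.

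The controls do not separate these explanations. No-playback birds have neither the stimulus nor the prompt to reply, so they should be lowest either way. A flat hippocampus argues against a brain-wide rise or a general staining difference, but hearing their own replies would also selectively activate the birds' auditory regions.

The result would show that playback sessions induce more auditory forebrain Zenk in trained birds, but it would not establish that stored memories enhance the response to the words. Each session should be recorded and counts related to vocal output, although this cannot separate the causes if all trained birds reply and no untrained birds do. A stronger design adds untrained birds hearing the playback plus a trained bird's recorded replies and, most usefully, birds familiar with the words but verified to listen silently.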